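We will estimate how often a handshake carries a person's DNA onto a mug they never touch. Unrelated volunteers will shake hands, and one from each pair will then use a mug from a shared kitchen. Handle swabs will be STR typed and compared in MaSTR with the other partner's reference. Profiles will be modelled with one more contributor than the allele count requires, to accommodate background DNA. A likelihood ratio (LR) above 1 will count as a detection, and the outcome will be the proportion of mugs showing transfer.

The spare contributor means that many models may contain more donors than the swab does. Under that condition, MaSTR's Simple LR tends to exceed 1 for absent people, probably because they can fit different components at different loci. Choosing it for its "sub-source" label could produce an apparent transfer rate without any transfer.

Detections will therefore be scored with the Overall LR, despite its "sub-sub-source" label. We will verify that our version multiplies locus LRs within each of the N contributor positions and then averages the N products.

Because the evidence on overcounting is narrow, we will first analyse known mixtures at their true count, one fewer and one more, recording both statistics for donors and non-donors. Each mug model will also be tested against many simulated non-donors. No more than about 1/x should reach x, and values consistently above 1 will be investigated before scoring.

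We will present transfer rates under each plausible count, alongside non-donor detection rates, since LRs near 1 say little. Runs will be duplicated, with roughly tenfold agreement expected, and trace extracts reamplified where possible.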